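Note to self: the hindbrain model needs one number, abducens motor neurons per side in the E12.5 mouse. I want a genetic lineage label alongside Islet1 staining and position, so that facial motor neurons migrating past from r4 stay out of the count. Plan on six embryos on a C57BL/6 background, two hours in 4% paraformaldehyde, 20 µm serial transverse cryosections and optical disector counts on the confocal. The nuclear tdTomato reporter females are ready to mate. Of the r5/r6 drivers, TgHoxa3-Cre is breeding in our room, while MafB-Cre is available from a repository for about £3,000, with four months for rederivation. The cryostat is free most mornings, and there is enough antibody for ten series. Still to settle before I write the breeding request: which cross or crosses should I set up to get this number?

We need a label that includes nearly all abducens neurons, excludes the r4 migrants and leaves the true number unchanged. Mouse abducens neurons arise in r5, so either driver should cover them. Facial neurons passing through keep their r4 ancestry and should stay unlabelled, unless the driver switches on in them along the way.

A broader or stronger driver would miss fewer abducens cells but could mark more neighbours, whereas a weaker one could be mosaic and give us an undercount. Nothing here suggests that TgHoxa3-Cre has either fault, and early hindbrain recombination leaves ample time for tdTomato to accumulate by E12.5. We should remember, though, that r5 also produces Islet1-positive superior salivatory neurons. Both drivers would label those, so buying the second would not help. Position separates most of them, and Hb9 distinguishes somatic abducens neurons from both these and the facial migrants.

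Would MafB-Cre still be useful as independent confirmation? We would be spending £3,000 and four months on a line with its own possible bias. Abducens development is sensitive to MafB dosage, so if the Cre insertion disrupts that gene, even heterozygotes could have fewer of the neurons we want to count. We have not been told the allele's design, so that is only a risk, but it means a disagreement between the lines could be hard to interpret. The Hoxa3 transgene should leave the endogenous gene intact, and we can check its coverage directly in our own sections.

So we should request just one cross, TgHoxa3-Cre males with the nuclear tdTomato reporter females, and count six embryos as planned. We can use one spare series for an Hb9 co-stain, checking that Hb9-positive abducens neurons are nearly all tdTomato-positive and that the cells we would count are Hb9-positive. I am confident that this cross is the right choice for the number we need.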